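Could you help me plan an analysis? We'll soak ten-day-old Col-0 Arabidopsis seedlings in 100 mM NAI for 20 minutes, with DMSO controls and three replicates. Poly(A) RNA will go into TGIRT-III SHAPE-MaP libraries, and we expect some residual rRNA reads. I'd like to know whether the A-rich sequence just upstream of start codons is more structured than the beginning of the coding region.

Your comparison could be decided by adenine content. Under these conditions, NAI raises mutations less at adenine than at the other three bases, contrary to the usual SHAPE expectation. The evidence is limited, and neither the gap's size nor its cause is settled, so measure it before correcting anything.

1. Retain positions covered by 1,000 or more reads.
2. Before any scaling, graph cumulative NAI and DMSO mutation rates separately for each base. Equal increases mean you can analyze as usual.
3. If adenine is behind, compare bases at accessible, unpaired positions in your residual rRNA. Normal adenines there favor real pairing or protection in the mRNA. Feeble ones favor an assay effect.
4. For an assay effect, try normalizing by base, provided adenine still separates paired from unpaired sites. Retain this only if agreement with a known structure improves.
5. Compare 50-nucleotide windows on either side of the start codon, with and without adenines.

Give that last comparison the most weight. Claim greater upstream structure if cytosine, guanine and uracil show it too.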